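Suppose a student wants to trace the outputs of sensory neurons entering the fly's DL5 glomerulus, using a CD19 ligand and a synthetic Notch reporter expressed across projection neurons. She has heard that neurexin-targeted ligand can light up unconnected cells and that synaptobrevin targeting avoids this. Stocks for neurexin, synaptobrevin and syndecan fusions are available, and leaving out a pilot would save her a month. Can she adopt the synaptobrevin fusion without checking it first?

**1. Is the swap safe without a test?**

No, although it is the right construct to start with. An overexpressed neurexin fusion can label projection neurons outside the donor glomerulus, whereas synaptobrevin and syndecan fusions label uniglomerular neurons only within donor glomeruli. That selectivity applies to a few glomeruli and one receptor design, however, and laboratories do not all get the same results. Both fusions also miss some partners, occasionally an entire glomerulus. She needs to know how they behave in DL5 in her own flies.

**2. Could an active-zone stain replace the pilot?**

It could not. All three fusions reach active zones, so all three would pass. The neurexin fusion is also abundant on axon shafts, and such extrasynaptic ligand is the leading suspect for the false labeling, ahead of a simple excess of active ligand. A stain reveals where ligand lies, while specificity depends on which cells respond.

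**3. What should she do, and how should she choose?**

She should express the synaptobrevin and syndecan fusions separately in the DL5 sensory neurons, with a receptor bearing neuroligin's intracellular domain in projection neurons generally. In 10–20 lobes per ligand, she counts labeled uniglomerular neurons whose dendrites lie in DL5 and those whose dendrites lie elsewhere, and does the same in driverless flies.

An outside count above background calls for another domain or a trial at lower dose, followed by a recount. Missing partners call for a receptor stain and a second ligand copy, which with synaptobrevin can reveal a previously undetected multiglomerular partner. She must then repeat the outside count. She should report how often each partner appears and treat new ones as candidates pending electron microscopy or paired recordings, since these counts cannot catch nonsynaptic labeling inside DL5. She should adopt whichever fusion labels the known partners while non-partners stay at background.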